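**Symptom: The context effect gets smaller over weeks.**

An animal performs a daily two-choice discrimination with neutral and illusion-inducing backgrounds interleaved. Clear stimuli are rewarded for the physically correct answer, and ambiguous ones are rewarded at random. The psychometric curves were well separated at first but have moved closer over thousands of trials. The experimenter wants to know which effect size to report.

Reporting the late value would probably understate the illusion. Errors outside the randomly rewarded range are lopsided, so the animal profits from learning an offsetting criterion for each background.

Fit all backgrounds jointly after every trial, using informative priors, one shared decision bias and a perceptual shift per background, fixed at zero for neutral trials. Place each reward boundary at that background's estimated shift, excluding the decision bias.

Adopt this rule from an animal's first exposure to the backgrounds. The fit mistakes existing compensation for perception, so it cannot rescue the late sessions.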